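Yeast spot tests are meant to show whether an enzyme needs catalysis to block growth. But a potent enzyme can inhibit even when repressed, and its disabled mutant can inhibit when strongly expressed. Both probably keep a little activity, so catalysis can look irrelevant.

Mouse gene traps are meant to abolish a gene by interrupting it. The Sema6a trap spares retinal cells that deletion affects, probably because some working protein survives. Both methods can suggest that something is unnecessary when it was never fully absent.

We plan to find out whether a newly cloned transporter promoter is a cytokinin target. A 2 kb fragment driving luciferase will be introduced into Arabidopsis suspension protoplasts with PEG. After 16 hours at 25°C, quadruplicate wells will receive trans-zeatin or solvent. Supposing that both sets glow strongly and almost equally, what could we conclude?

Very little follows until we examine the reference condition. When an "off" state has output of its own, anything that amplifies it makes off resemble on.

| Case | Presumed zero | Probable amplifier | Tempting error |
|---|---|---|---|
| Yeast | Disabled enzyme | Abundance | Catalysis is irrelevant |
| Mouse | Trapped gene | Cells needing little protein | The gene is dispensable there |
| Protoplasts | Untreated promoter | Hours of luciferase buildup | Cytokinin has no effect |

Overnight resting lifts this assay's background and can obscure most induction in cells whose own genes respond well. Since the promoter must stay intact, change the timing. Add 200 µM luciferin 6 hours after transfection, read for an hour, then add 1 µM trans-zeatin or solvent. Because the promoter is new, also compare 4 and 8 hours with overnight, and confirm by qPCR that a known target responds before accepting a negative.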